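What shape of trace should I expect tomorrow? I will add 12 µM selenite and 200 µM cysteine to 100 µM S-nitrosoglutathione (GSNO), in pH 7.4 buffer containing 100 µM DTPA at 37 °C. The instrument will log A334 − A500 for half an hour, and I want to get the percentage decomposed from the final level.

Stray metals often make GSNO decay erratically, but your DTPA should suppress that. I would look harder at equating the final level with one compound. A neighbour with a broad spectrum contributes far from its own peak, and matters most when the target's signal is small. In frozen leaves, photosystem II's emission tail gets counted as photosystem I in just this way.

Your neighbours are secondary products absorbing from 250 to 600 nm, too unevenly for A500 to cancel. They will register as unreacted GSNO.

Expect a fall for about five minutes as essentially all the GSNO decomposes, then a climb that flattens near thirteen minutes. That final level could suggest only half had reacted, so don't convert it to a percentage. Save full spectra every 30 seconds and use 100 × (A_start − A_min)/A_start, quoting it as "at least". Check that the 334 nm peak is absent at the trough and that raw absorbance near 480 nm rises with the rebound.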